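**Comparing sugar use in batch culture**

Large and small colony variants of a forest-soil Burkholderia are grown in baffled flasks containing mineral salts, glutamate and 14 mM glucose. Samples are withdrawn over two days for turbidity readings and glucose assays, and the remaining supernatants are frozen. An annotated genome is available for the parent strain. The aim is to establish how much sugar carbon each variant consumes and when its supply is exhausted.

Calculate consumption from glucose plus gluconate, measured in the same supernatants. Include any 2-ketogluconate in this sum, S, expressed in mM. Carbon consumed equals 6 × [S(0) − S(t)] mmol/L, and exhaustion occurs as S nears zero. Glucose alone misleads because it can disappear into extracellular gluconate, which retains its carbon until used later. Even where no glucose dehydrogenase is annotated, this pool can reach roughly 30–90% of the supply, according to variant. The range is poorly established across species and media, so follow each culture throughout growth.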